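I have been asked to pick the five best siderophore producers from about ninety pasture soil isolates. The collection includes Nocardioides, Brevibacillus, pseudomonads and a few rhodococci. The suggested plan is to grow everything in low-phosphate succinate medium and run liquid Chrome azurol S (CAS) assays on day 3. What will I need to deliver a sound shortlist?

My main problem is the single substrate. Carbon source can move a titer fivefold, and the best source differs between strains, so succinate alone could bury my best candidate. Swapping to glucose could lose a pseudomonad instead. I need both for every isolate.

I also shouldn't take low phosphate for granted. It prevents CAS interference, but Rhodococcus erythropolis B7g can lose up to two-thirds of its yield at one-tenth phosphate, although assay dilution and run differences may contribute to that gap. Since this is a large screen, I'll first grow a few of my strains side by side in duplicate on both substrates, at full and one-tenth phosphate, recording biomass, pH and titer at equal dilution. Full phosphate, about 70 mM, stays if it yields more. Otherwise I'll use the low level.

For the screen itself, I'll wash precultures three times in saline and transfer them to M9-type medium without added iron. Each isolate gets one culture on 20 mM glucose and another on 30 mM succinate, which matches the carbon. Spare shaker space goes to 5 mM benzoate. I'll sample on days 3, 5 and 9, because production can begin late or peak and decline.

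For full-phosphate cultures, I'll dilute supernatants and medium blanks fivefold in water and confirm that diluted medium behaves like water with the reagent. My desferrioxamine B standards go into equally diluted medium. After adding reagent, I'll wait for a steady reading at 630 nm, calculate (blank − sample)/blank, convert within the linear range and multiply by the dilution factor.

Apparent negatives get another substrate and CAS agar before I drop them. For finalists, 0.2–1% iron-free casamino acids are worth trying, as 1% can roughly triple or quadruple an actinobacterium's titer.

I'll build the shortlist from each isolate's highest titer and report close values as ties.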